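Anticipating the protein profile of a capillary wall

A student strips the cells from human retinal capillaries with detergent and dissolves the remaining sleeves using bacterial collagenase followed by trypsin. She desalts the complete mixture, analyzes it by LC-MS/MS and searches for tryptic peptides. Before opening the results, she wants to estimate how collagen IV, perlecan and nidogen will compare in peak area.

She should expect collagen IV among the strongest components, at roughly 13–21% of matrix signal. Ranking it low because the search misses its cleaved helix confuses coverage with intensity. The complete mixture retains the collagenase-resistant NC1 domains, whose peptides probably explain the strong signal.

To check, she should calculate 100 × summed collagen IV area / total matrix area and look for an α1:α2 ratio near 2:1. A weak result calls for inspecting solubilization and NC1 peptides. The range is provisional and may not apply to other tissues.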